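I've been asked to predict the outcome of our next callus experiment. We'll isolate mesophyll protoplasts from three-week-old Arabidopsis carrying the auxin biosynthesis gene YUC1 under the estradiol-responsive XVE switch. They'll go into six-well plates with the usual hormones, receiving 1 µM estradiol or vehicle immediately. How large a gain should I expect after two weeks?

A gain over what, though? My reference is a system set to zero, and I haven't measured what that setting delivers. Turning something down usually leaves a remainder, which a sensitive responder can use. Speech researchers meet this when software set to remove vowel variability leaves much of it in the headphones, probably through tracking errors, so that speakers' continued corrections can seem independent of hearing.

My remainder would be uninduced YUC1 expression, which can raise callus formation by itself. Strong induction also happens to lose the benefit in these cells. So I may see no gain, or even a drop, and be tempted to call a helpful gene inhibitory.

I need identically treated wild type as the reference at every dose, zero included. Each genotype gets an untreated well, plus vehicle, 0.1 and 1 µM estradiol, all three with 0.1% DMSO. I'll use three isolations and check the transcript by RT-qPCR. Since inducing just before division can work better, I'll run the series on day 4 as well as day 0.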